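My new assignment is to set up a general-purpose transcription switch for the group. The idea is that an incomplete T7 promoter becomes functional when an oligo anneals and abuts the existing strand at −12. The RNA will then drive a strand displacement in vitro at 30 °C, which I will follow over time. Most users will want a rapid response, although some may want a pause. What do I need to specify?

Above all, I must specify that the non-template strand stays continuous in the rapid version. The activator will provide the missing upstream stretch of the template strand. If I left this choice open, someone could reasonably protect the strand being read and end up with slower transcription, less RNA and a displacement that takes about twice as long.

For users who want a pause, I will reverse the layout deliberately, so that the activator completes the non-template strand. Both versions get activator equimolar to gene.

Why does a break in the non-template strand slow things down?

The cause has not been established. That nick might weaken polymerase binding, or fewer complete promoters might form with that layout. The slowdown itself is known, and I would choose the same strand under either explanation. The factor of two describes the whole response, including lag and later steps, so I cannot say that the transcription rate is halved.

Next comes the check with our own RNA. I will prepare the same transcribed region with a template nick, a non-template nick and an intact promoter, and include both switches without activator. Everything will share one batch of enzyme and the same concentrations. I will follow the full curves and write down onset delay and half-time, because a reading taken after saturation would make the designs seem equal.

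If the two nicks behave alike for us, I will set the timing another way. Less gene slows the response. In a two-stage circuit, cutting the linking toehold from 6 to 3 nucleotides roughly doubles the later stage's half-time.

I will also tell users to repeat the comparison for 37 °C, another junction position or another polymerase, since neither the ranking nor the ratio can be assumed there. Our default will be the template nick, with the non-template nick reserved for intentional delays.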